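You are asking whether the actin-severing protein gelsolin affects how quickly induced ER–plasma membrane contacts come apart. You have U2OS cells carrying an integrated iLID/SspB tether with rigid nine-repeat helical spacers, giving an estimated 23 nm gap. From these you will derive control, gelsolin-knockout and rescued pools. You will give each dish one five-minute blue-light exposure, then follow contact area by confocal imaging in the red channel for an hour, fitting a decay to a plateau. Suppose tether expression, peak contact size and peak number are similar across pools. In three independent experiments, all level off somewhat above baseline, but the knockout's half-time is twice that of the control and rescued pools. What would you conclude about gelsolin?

The pools start from the same place, with similar tether expression and similar contact size and number at the peak. They differ in how fast the contacts shrink, so let's consider whether anything except gelsolin could slow the knockout.

More tether would encourage rebinding, and larger contacts might take longer to peel apart, but your matched measurements make both explanations unlikely. The rigid spacer could affect how actin fits into the gap, yet every pool carries the same spacer. Editing and selection might have changed something else in the knockout. However, restoring gelsolin restores the rate, which you wouldn't expect if an off-target mutation were responsible.

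Now think about the switch. Once the blue light goes off, iLID relaxes through its own photochemistry, which gelsolin has no obvious way to alter. Red-channel excitation should not appreciably reactivate it, and each dish gets only one exposure, so there is no history of stimulation to carry over. Temperature, bleaching and focus drift can all distort a decay, but they would have to single out the knockout in three independent experiments.

The raised plateau deserves a moment. It could reflect residual dark binding or contacts held by native tethers. It would mislead you if you forced the curves back to baseline, or if one pool retained much more contact than the others. You are fitting the plateau, though, and all three pools settle somewhat above baseline, so it is a poor explanation for a twofold difference confined to one.

I would conclude that gelsolin speeds the disassembly of these induced contacts in U2OS cells, with its loss roughly doubling the half-time of the reversible portion. I am fairly confident of that, chiefly because of the rescue and the matched starting points, and I see no need for another control before saying so. Severing of nearby cortical actin is a reasonable expectation for how it acts, but these results do not establish that mechanism or show that native contacts behave alike.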